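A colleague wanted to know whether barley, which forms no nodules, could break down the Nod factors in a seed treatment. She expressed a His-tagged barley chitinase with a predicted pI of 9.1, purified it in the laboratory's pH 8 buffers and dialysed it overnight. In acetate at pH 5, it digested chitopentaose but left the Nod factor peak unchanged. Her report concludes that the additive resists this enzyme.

The conclusion is premature. A basic chitinase handled this way can digest chitin oligomers while its activity on Nod factors goes undetected, so the chitopentaose control cannot support her claim. The protein may have suffered near its isoelectric point, or pH 5 may be unsuitable for this substrate. She should change extraction, handling and assay together, because it is unknown which matters most.

1. Lyse the cells cold in 50 mM sodium phosphate, 300 mM NaCl and 10 mM imidazole at pH 7.5. Process an empty-vector culture identically throughout.
2. Bind the protein to nickel resin and wash with that buffer containing 20 mM imidazole.
3. Elute in 1.5 resin volumes of the buffer with 600 mM imidazole, readjusted to pH 7.5.
4. At once, mix in an equal volume of glycerol and bring the pH to 7.0 with 500 mM sodium acetate, pH 4.0. This takes about 0.47 volumes, which she should verify beforehand on blank buffer.
5. Estimate the concentration against BSA on a gel and use the enzyme fresh. Strong dilution into the reaction replaces dialysis.
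6. Incubate 0.25 µg/mL enzyme with 60 µM Nod factor in 100 µL of 25 mM potassium phosphate, pH 7.0, containing 0.5% DMSO and 10 µg/mL BSA, for 12 hours at 37 °C.
7. Extract with 100 µL of n-butanol, dry the upper phase and take it up in minimal DMSO.
8. Run it on C18 in 35% acetonitrile with 40 mM ammonium acetate, and identify acylated fragments by mass spectrometry.

These conditions have been shown to work for only one enzyme, and some relatives are active at pH 5. If she still sees nothing, she should test one fresh batch at pH 5, 6 and 7, add more enzyme with imidazole-matched controls, and try other Nod factors before calling the additive resistant.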